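A label can outlast the thing it was meant to report. Cells tagged with radioactive metal can be followed through a mouse by PET scanning, but those that die shed the metal, which lodges in bone. The scan then exaggerates how many cells settled there, unless a metal-binding drug carries the loose label away.

Botanists meet something similar with a red fluorescent protein directed to a compartment inside root cells. Some remains free and slips into neighbouring cells, which then seem to express the gene. In both cases, a perfectly real signal comes from a place where its supposed source is absent.

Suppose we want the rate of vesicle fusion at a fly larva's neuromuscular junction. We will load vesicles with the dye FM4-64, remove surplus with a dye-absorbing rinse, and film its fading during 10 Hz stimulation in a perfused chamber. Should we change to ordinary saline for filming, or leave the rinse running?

The measurement assumes that a label and its cargo part company with the cell together. Whenever the label can stay on, it vouches for something that has gone. Here the dye corresponds to the metal or the red protein, and the still unreleased vesicle to their source. The difference is that this label misleads by staying put. FM4-64 leaves membranes slowly, so a vesicle may fuse and be retrieved still stained, making fusion look too slow. Flow cannot prevent this, because it removes only dissolved dye.

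Leave the rinse running, and make sure that it contains a β-cyclodextrin scavenger, Advasep-7 or Captisol, at about 1 mM to start. Fading tracks fusion only if the dye escapes before retrieval, so the scavenger belongs in the baseline and every train. Results differ among laboratories, and in flies this is a suspicion to test. Compare FM4-64 with and without scavenger, then try the faster-departing FM2-10 with scavenger. If it fades faster still, improve clearance before quoting a rate.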